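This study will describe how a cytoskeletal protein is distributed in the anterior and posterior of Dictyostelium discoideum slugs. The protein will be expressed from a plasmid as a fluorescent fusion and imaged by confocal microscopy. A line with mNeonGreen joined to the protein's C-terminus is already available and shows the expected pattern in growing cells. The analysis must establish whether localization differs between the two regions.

The reporter will be qualified in slugs before regions are compared. When its own C-terminus is free, mNeonGreen can be bright during growth yet lose most of its signal in slugs, so the existing images are insufficient. Support for this is limited, findings elsewhere are mixed, and reversal is known to help only Lifeact. We will therefore test it locally.

1. We will assess which ends of the protein tolerate a tag.
2. We will build mNeonGreen-linker-protein, with the stop codon after the protein, and protein-linker-Achilles. The existing orientation will be the third construct.
3. All three will share a vector and promoter. We prefer coaA to act15 for uniform slug expression, but do not expect it to prevent fading.
4. We will image growing cells and about ten slugs per construct at identical settings, using 488 nm excitation and a GFP emission filter.
5. Whole slugs will be inspected without unlabeled cells, because rare bright cells from a failing construct can pass for deliberate sparse labeling.
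6. We will measure background-subtracted intensity in growing cells and in each slug's anterior and posterior.
7. We will calculate retention = median slug intensity / median growing-cell intensity, overall and by region. Retention far below the Achilles control will implicate the fluorophore or its position, since the promoter is shared.
8. We will screen for aggregates and confirm localization with an independent marker. If that requires a second color, we will favor mScarlet-I or mTurquoise2.
9. We will adopt the mNeonGreen-first fusion if it retains signal and localizes correctly. If the tag must come last, we will adopt Achilles, subject to the same checks.

Only the qualified line will be diluted with unlabeled cells for the comparison of anterior and posterior localization.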